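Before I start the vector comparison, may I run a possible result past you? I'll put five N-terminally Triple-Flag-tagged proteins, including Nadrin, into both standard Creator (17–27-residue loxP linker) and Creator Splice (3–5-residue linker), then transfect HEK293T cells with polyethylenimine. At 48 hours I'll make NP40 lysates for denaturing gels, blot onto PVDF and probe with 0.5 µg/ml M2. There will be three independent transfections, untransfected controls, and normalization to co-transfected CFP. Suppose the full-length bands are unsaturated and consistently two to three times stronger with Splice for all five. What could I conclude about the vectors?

A tagged protein in this experiment is translated, spends hours folding and turning over in the cell, and is then released into NP40. It is next heated in SDS, run through a gel and immobilized on PVDF. Only then does it meet M2, by which time any native contact between the tag and the linker has been largely erased.

Could the longer linker still hinder recognition? It would have to cut binding by half to two thirds in all five fusions. M2 recognizes a short linear epitope, and the triple tag is identical in both vectors, with repeats lying away from the junction. A neighbouring residue or slight refolding on the membrane might affect one site, but is unlikely to hide most of the tag. The extra residues are also too few to change transfer appreciably. A detection artefact of this size is therefore improbable.

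The protein could instead be lost earlier, if the long linker sent it into the NP40-insoluble pellet. That could happen to an individual fusion, but a similar shift in five different proteins is much less likely than a shared difference in expression. Blotting a whole-cell SDS lysate would settle it if total yield matters.

Earlier still, the two messages have different histories. The Splice transcript undergoes splicing, which can improve export and translation, and it loses the hairpin-forming loxP sequence while encoding a shorter linker. These changes arrive together, so the comparison cannot tell which is responsible.

The supposed result would support the conclusion that Creator Splice yields roughly two to three times more soluble, full-length tagged protein than standard Creator in HEK293T cells at 48 hours. It would be the better vector for yield with these constructs, although the gain could not be attributed specifically to linker length.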